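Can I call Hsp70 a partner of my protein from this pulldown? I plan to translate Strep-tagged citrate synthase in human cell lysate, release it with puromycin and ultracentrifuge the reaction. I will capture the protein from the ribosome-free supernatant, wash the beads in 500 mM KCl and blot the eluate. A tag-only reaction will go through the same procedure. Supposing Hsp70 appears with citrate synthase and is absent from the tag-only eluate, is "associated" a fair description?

Yes, that would be the right reading.

Salt-resistant Hsp70 can mislead when the thing being purified is a ribosome with a chain still attached. Human ribosomes stalled on firefly luciferase, for example, hold a similar amount of Hsp70 after high salt whatever the length of the chain, and it crosslinks to the ribosomal protein eL24. In that kind of experiment, the bait brings along a huge particle with binding sites of its own, and you need chain-free ribosomes and positional evidence to decide what the chaperone is holding.

You are capturing a released protein from a ribosome-free supernatant. There are no ribosomes to carry Hsp70 into the eluate, so washed 60S controls, a series of stall positions and a ribosomal crosslink map would add nothing. The relevant background is binding to the resin or tag, which your control already covers.

I would run it in the ordinary way:

1. Set up the bait and tag-only reactions from the same lysate, so that they start with equal amounts of Hsp70.

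2. Release and centrifuge as planned, then take each supernatant without disturbing the pellet. Save some as the input.

3. Incubate equal volumes with equal amounts of resin. Match the number, duration and composition of the washes, including any nucleotide, since ATP promotes substrate release from Hsp70.

4. Elute, and run inputs and eluates on the same gel. Probe for citrate synthase to confirm capture and for Hsp70 to assess co-purification, comparing lanes at one unsaturated exposure.

5. Repeat with independent translation reactions to check that the difference is reproducible.

"Associated" is well chosen, as it covers both direct binding and binding through a partner such as a co-chaperone. If the lanes come out as you suppose, write that Hsp70 associates with released citrate synthase and that the association survives a 500 mM KCl wash.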